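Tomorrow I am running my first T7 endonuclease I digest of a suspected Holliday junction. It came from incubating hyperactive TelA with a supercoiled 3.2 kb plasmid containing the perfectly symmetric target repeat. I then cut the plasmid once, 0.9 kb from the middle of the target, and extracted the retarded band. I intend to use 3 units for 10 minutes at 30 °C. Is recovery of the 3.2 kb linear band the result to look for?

Look first at 2.3 and 0.9 kb. Even your gentle conditions can reduce this kind of junction mostly to separate arms, apparently through cleavage of all four strands. The classical two-arm products, at 3.2, 4.6 and 1.8 kb, may be faint without anything having failed.

Alongside the digest, run untreated junction and digested unreacted linear plasmid. If neither contains the arm fragments, their appearance in your sample supports a junction. The mechanism is unsettled, and making the centre asymmetric will not dependably prevent it. To seek two-arm products, try less enzyme and earlier samples.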